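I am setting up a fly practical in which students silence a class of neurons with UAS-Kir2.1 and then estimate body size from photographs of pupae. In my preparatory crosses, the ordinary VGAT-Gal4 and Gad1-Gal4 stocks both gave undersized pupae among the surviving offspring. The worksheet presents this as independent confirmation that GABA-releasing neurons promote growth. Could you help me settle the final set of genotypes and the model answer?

Your VGAT-Gal4 cross probably silences the insulin-producing cells (IPCs) too. The common line labels these growth-regulating neurons in larvae, while Gad1-Gal4 leaves them out. The two patterns differ and only partly match GABA staining, so students could get similar pupae by silencing unrelated cells.

Add Ilp2-Gal4 driving Kir2.1 to test the IPCs. Also add VGAT-Gal4 driving Kir2.1 with Ilp2-LexA and LexAop-Gal80, which should keep the channel out of them. Supply matched controls for the protected and unprotected crosses, and score the sexes separately. Recovery of normal size implicates IPCs, some recovery suggests multiple sites, and none directs attention elsewhere. A normal insulin signalling assay cannot replace these crosses, because IPCs may also influence size without insulin-like peptides.

This adapts a knockdown strategy to silencing, so validate it before term. Stain larval reporter crosses for Ilp2 and GABA, and check that Gal80 removes the reporter from IPCs.

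The model answer should attribute each effect to the cells expressing that driver. Naming GABA-releasing neurons would require an intersectional experiment backed by GABA staining.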